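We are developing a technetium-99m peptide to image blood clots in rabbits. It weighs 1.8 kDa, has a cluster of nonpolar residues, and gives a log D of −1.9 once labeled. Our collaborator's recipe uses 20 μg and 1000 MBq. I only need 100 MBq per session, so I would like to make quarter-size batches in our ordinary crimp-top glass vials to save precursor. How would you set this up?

The usual move is to divide every ingredient by four, but the glass surface does not shrink with the recipe. At 5 μg, more than 80% of a peptide with nonpolar patches can remain on the wall while the liquid tests pure. A negative log D is no protection, and a calculation from typical binding capacities may predict half the real loss or less. Your 250 MBq could yield under 50 MBq.

I would make the full batch in silanized glass and draw off what you need. Both scales give 90 GBq/μmol, since 1000 MBq is divided among about 11 nmol.

If precursor is scarce, compare 5, 15 and 20 μg in silanized vials, plus an untreated one, keeping your intended volume and heating. Measure the syringe and drained vial, and express decay-corrected syringe activity as a fraction of the input. Do this even though the glass is treated, because the size of the benefit is uncertain.

Don't reject extra peptide automatically. Tumor tracers can work best with some carrier, though clots will need their own biodistribution check.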